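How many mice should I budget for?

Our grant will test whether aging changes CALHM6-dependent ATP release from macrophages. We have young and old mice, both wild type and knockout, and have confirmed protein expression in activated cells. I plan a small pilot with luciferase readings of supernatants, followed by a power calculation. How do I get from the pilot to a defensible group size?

Your calculation depends above all on a pilot that detects CALHM6. Borrowing CALHM1's brief calcium withdrawal would leave you powering a study on noise. Even plentiful CALHM6 gives no detectable response, probably because it has yet to reach the surface.

Instead, culture equal numbers of resting macrophages in ordinary calcium-containing medium. Supply LPS (100 ng/ml), poly(I:C) (50 µg/ml) and the ATP-breakdown inhibitor ARL 67156 (1 mM) together, then collect that same medium after three hours at 37°C. Run inhibitor-only wells for every mouse, use medium-matched standards, and check LDH and spike recovery.

Calculate each mouse's stimulated-minus-unstimulated ATP. The wild-type mean minus the knockout mean gives dependent release at each age. Expect something around ten nanomolar, though support for that scale is slim and your pilot should replace it.

Your hypothesis is an age-by-genotype interaction. For 80% power at two-sided 5% significance, each of the four groups needs roughly n = 32s²/δ² mice. Here s is the within-group standard deviation of those increases, and δ is the smallest age-related change in dependent release worth detecting.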